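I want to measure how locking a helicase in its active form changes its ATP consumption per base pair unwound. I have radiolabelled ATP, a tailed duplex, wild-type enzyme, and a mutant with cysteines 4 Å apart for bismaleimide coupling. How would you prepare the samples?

You're imposing a state that the protein might reach unassisted. Whenever that happens, the control is partly treated and the measured change is too small. Human UDP-glucose dehydrogenase made in bacteria, for example, arrives already carrying a mimic of its natural inhibitor.

Your cysteines could supply their own lock by forming a disulfide, making ATP cost look independent of conformation. Limited evidence from one helicase suggests that such a bond withstands 10 mM DTT and yields only above roughly 50 mM.

Treat the uncrosslinked mutant as locked until shown otherwise. Measure its unwinding across 0–150 mM fresh DTT, beside wild type and crosslinked mutant, whose link resists reduction. Pick the lowest concentration giving a low, steady ratio of uncrosslinked to crosslinked activity. Maintain it in both ATP assays, since dilution may let the bond reform.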